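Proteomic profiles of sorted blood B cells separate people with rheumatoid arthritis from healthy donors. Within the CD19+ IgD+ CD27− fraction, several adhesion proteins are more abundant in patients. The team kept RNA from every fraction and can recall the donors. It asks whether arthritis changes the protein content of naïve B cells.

**1. Most people would first put the sorted cells back through the cytometer. Why is that insufficient?**

Memory cells that passed the gate once will pass again, and unequal numbers between groups could mimic altered protein expression. Naïve gates applied computationally to CITE-seq data can be roughly three-tenths memory, while fluorescence-sorted cells seem mostly unmutated. That disagreement remains unexplained, and experience differs between labs, so the team needs its own evidence.

**2. Which measurement matters most?**

It should sequence immunoglobulin transcripts from each donor and tally mutations in every sequence, since isotype overlooks unswitched memory. In arthritis, naïve-gate receptors may carry a mutation or two without being memory, which typically carries nearer a dozen. If memory-like proportions differ between groups, they belong in a sensitivity analysis.

**3. When is a stricter sort worthwhile?**

Only proven contamination justifies trying CD20-low/mid, CD24-low/mid, CD21-mid polygons. These have been evaluated solely by computer, outside autoimmune disease, and reduce recovery considerably. Pilot yields and recheck receptors in both groups, because the imbalance may remain.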